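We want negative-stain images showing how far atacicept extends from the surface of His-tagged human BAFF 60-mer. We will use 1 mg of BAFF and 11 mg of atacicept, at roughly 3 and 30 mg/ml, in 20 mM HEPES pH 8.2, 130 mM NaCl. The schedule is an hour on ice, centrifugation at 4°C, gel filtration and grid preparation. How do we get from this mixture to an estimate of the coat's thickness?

Work out the procedure by following the complex through each step.

1. The thickness of the coat is half the difference between the coated and bare diameters. You therefore need individual, intact particles of both kinds on grids.

2. A grid receives only what was loaded on the column. Centrifugation divides the material, so total complex equals complex in the supernatant plus complex in the pellet. The usual practice of loading the supernatant assumes that the pellet's share is negligible.

3. Here that assumption fails. At your concentrations the mixture precipitates heavily on ice, leaving free atacicept but little or no complex in the supernatant. By subtraction, the material you need is in the pellet. Keep it, and hold on to the supernatant until the complex is in hand.

4. An irreversibly crosslinked pellet would be useless, but this one dissolves at room temperature. Add your HEPES and NaCl buffer at room temperature and let it go back into solution.

5. Cooling makes the precipitate form again. It follows that the dissolved sample must stay off ice and that the separation should also be done at room temperature.

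6. The complex is much larger than unbound atacicept, so it leaves a size-exclusion column first. Use the same buffer on a Superdex 200 Increase 10/30 at 0.6 ml/min, and collect the early peak.

7. Aggregates would also emerge early, so the images must establish what the peak contains. Dilute it to 20 µg/ml, place 2.5 µl on a grid and stain with 2% (w/v) uranyl formate. Prepare BAFF alone alongside it.

8. Look for coated particles near 340 Å across and bare ones near 220 Å. Those diameters correspond to a coat of (340 − 220)/2, or about 60 Å. Measure well-separated particles from the redissolved pellet and from the control, and put your own mean diameters into that formula.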